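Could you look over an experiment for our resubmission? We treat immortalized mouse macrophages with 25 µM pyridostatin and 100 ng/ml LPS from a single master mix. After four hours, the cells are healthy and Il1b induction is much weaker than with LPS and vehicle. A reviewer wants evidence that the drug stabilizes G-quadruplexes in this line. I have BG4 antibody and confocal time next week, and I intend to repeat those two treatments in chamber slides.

Your single master mix delivers LPS at the same moment as pyridostatin. That timing can abolish the gain in BG4 staining while cytokines remain suppressed, so your slides could make a working drug look inactive.

Answer the reviewer with cells that never receive LPS. Give them 25 µM pyridostatin or vehicle for four hours, stain, and quantify BG4 per nucleus. Calculate the ratio of treated mean to vehicle mean separately for three independent experiments. Values reliably above one support stabilization in your line, without establishing that it persists during co-treatment.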